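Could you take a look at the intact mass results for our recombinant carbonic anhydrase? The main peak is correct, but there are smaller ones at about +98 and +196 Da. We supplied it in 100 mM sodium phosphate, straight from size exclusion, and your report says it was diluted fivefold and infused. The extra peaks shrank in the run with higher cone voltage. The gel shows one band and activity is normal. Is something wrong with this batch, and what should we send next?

Nothing here suggests a bad batch. The +98 and +196 Da peaks are almost certainly one and two molecules of phosphoric acid clinging to the protein during electrospray. A fivefold dilution still leaves 20 mM phosphate, which is plenty to cause this. Their shrinking at higher cone voltage fits noncovalent adducts, whereas phosphorylation would add 80 Da and normally survive. The correct main mass, single band and normal activity all support carrying on with the batch.

If you'd like a clean spectrum for your records, please send the following:

- We need about 50 µL at 0.5 to 1 mg/mL in 20 to 50 mM ammonium acetate, near pH 7, shipped cold.
- Exchange it through two successive desalting spin columns, since one can leave phosphate behind. Five rounds of tenfold dilution and concentration in a 10 kDa centrifugal filter also work.
- Include the expected sequence with any tags, and say whether you want a native measurement. That retains the zinc, adding about 63 Da over the denatured mass.

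Alternatively, send the sample as it is and request LC-MS with online desalting. Either route should largely remove both peaks, and we would only investigate a covalent modification if they persisted unchanged. Keep the rest of your stock in its current buffer.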